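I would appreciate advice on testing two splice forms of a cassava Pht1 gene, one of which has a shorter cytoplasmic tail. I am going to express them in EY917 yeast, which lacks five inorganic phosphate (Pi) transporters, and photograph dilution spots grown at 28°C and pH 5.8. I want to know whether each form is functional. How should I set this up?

Test both forms on Pi with and without 1 mM glycerol-3-phosphate (G3P), and on G3P alone. The standard Pi-only plate can miss a protein that outgrows the empty vector when both sources are present. I would not assume that cassava does this, as the sole case is EgPT8 and its plates are compared by eye.

Grow cultures in selective medium with 1 mM G3P to an OD600 of 1. After 4 hours without phosphate, adjust to 0.5 and spot tenfold dilutions. Every plate needs the vector and a known transporter, which should fail and grow, respectively, on Pi alone. Photograph everything on days three and six.

Why should a second phosphorus source help? Nobody knows yet. It may support enough growth for weak Pi transport to become visible, or the protein might help cells take up or use G3P.

Accept Pi-only rescue, and leave the substrate open if an advantage is equal on G3P alone. With working controls and no advantage anywhere, record no detectable activity. If the advantage with G3P needs or increases with Pi, proceed to tracer uptake.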